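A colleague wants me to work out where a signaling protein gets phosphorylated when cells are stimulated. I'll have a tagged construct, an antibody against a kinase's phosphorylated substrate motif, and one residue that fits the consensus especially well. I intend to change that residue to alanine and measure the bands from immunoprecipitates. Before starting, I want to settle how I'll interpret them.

A band like this forms when the antibody binds any phosphorylated site it recognizes, and all those sites run together on the same protein. Removing one can therefore leave plenty of signal. SIK2 overexpressed in mouse hepatocytes behaves this way with Akt-substrate and PKA-substrate antibodies: its glucagon response outlasts single substitutions and goes when three or four are combined. Simply scoring my mutant as present or absent could cost me a real site.

I don't know whether my protein is similar, so I'll blot wild type and mutant, both resting and stimulated. I'll keep expression close to endogenous, because overexpression may let minor sites hold up the band. Then I'll calculate phospho-signal over total recovered protein and compare the stimulated-minus-resting differences.

Should the mutant's increase fall to background, I'll report that the signal depends on that residue. Should it remain, the residue stays a candidate. In that case I'll seek other responsive sites by mass spectrometry, verify them on endogenous protein with validated site-specific antibodies, and test combined mutants alongside wild type and the singles.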